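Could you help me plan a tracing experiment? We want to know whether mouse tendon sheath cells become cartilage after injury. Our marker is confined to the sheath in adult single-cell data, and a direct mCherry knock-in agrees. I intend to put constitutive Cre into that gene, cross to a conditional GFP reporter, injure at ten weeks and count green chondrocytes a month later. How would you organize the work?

Start by establishing when the label could be acquired. A green chondrocyte might descend from an embryonic cell that briefly expressed your marker, and adult mCherry cannot exclude that. Tnfrsf17 (BCMA), for instance, is specific to antibody-secreting cells in adults, but is transiently transcribed at the 4- to 8-cell stages, and constitutive BCMA-Cre marks the whole mouse.

Before ordering, look up your gene in oocytes, zygotes, each cleavage stage, morulae, blastocysts, and embryos during and soon after implantation. Do not pool stages. Early expression should make you plan for broad or mosaic labeling, although nobody has established how much is enough.

For your question I would choose CreERT2, induce in adults and let the tamoxifen clear before injury. Include uninduced and uninjured controls.

With either driver, examine tendon, cartilage and blood in the first reporter litter, alongside Cre-negative reporter siblings. Widespread GFP in untreated carriers alone suggests embryonic activity, while GFP in noncarriers suggests parental germline recombination or maternal carryover. Begin the injuries only once baseline labeling is confined to the sheath.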